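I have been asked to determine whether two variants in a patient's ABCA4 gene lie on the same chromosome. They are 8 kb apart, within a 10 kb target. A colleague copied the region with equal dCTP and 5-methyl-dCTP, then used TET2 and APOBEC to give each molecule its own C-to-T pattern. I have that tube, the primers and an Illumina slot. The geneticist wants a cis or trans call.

I will put 5-methyl-dCTP into this PCR too, starting at 100 µM with 100 µM dCTP and 200 µM of each other dNTP, using a long-range polymerase that accepts it and reads uracil. Ordinary dNTPs look sufficient because the patterns are fixed, but converted 10 kb templates can then fail to amplify, leaving nothing to phase. The analogue can rescue them and still pairs with G, preserving the patterns. The evidence is only qualitative, so I will run an ordinary reaction alongside and compare full-length bands.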